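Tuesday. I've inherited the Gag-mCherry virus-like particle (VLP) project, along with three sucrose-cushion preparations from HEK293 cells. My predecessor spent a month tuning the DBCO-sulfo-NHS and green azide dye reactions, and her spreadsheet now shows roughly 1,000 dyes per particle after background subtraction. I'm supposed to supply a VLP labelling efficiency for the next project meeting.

Her average includes extracellular vesicles, which can react so much better than VLPs that she may simply have optimised vesicle labelling. Could they account for all 1,000?

I need their fraction, f, which is one minus the mCherry count over the scattering count. I also need dyes per vesicle, E, from a mock transfection with matching culture history, vesicle concentration and labelling. If those vesicles are representative, (1,000 − fE)/(1 − f) remains per VLP, and I'll check whether that exceeds zero given replicate error. The efficiency I present will be the share of imaged mCherry spots with green within 200 nm.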